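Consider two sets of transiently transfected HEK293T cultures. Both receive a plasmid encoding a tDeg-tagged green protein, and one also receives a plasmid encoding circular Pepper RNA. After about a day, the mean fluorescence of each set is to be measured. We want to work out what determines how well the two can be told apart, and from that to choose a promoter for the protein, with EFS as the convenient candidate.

Without Pepper, cells have a background fluorescence B, which includes any reporter that escapes degradation. Pepper stabilizes more protein and adds a signal S. Activation is therefore (B + S)/B, or 1 + S/B, so extra expression improves contrast only if S grows proportionally more than B.

In these cells, EFS gives a bright background and only about twofold activation, meaning that S roughly equals B. UbC leaves the background nearly dark and gives roughly tenfold activation. Drive the reporter from UbC, measure B in the no-Pepper cultures, and divide the Pepper mean by it.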